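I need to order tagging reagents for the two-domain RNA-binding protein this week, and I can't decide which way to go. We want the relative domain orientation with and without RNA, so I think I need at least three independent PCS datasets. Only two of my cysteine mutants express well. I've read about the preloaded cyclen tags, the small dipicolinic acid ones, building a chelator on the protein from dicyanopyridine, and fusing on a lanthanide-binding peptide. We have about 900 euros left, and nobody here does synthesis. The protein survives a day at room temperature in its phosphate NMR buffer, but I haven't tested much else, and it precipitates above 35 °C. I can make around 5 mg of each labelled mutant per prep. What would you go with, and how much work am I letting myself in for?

I'd buy a preloaded cyclen tag in its thulium and diamagnetic forms, adding terbium if affordable. These tolerate phosphate and keep the metal away from your RNA, unlike the weaker chelators you list. Confirm price and delivery for a few milligrams each today.

Two sites may well determine the orientation, since each domain contributes many PCSs. Terbium adds only partly independent information.

Split each prep, reduce, desalt and add three to five equivalents of an activated disulfide tag overnight at room temperature. Check by MS and avoid reductants afterwards. If you need DTT, choose a thioether-forming tag that reacts without heating.

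Allow four to six weeks, with assignments in hand, for four to six samples, each measured before and after adding RNA. If money is short, start with one mutant.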